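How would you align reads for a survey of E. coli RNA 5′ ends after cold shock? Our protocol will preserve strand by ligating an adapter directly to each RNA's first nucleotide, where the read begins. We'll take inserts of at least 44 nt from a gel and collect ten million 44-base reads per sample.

Strand ambiguity is the customary worry, but your ligation settles it. Less obvious is the temptation to require full-length matches, because a threshold set for strong candidates can exclude a whole population of modest ones. In ultrasound vessel mapping, retaining only the brightest microbubble echoes can erase a faint vascular layer, probably because noise displaces its signals.

Your faint layer would be loci giving short inserts, undercounted because adapter spoils their alignments.

Short inserts can get past a gel in quantity, making up something like half the reads. Measure your 3′ adapter content, trim only that end, and align. Retry unmapped reads as exact 5′ prefixes, dropping one base each round and stopping at 14–16 nt. Tally 5′ ends by insert length, calling inserts short only where adapter follows, since long and short ones needn't share loci.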